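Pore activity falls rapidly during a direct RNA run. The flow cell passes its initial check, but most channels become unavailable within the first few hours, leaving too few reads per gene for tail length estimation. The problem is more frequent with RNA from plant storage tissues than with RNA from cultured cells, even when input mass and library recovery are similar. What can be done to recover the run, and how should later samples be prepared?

The likeliest cause is pore blockage by starch, other polysaccharides or polyphenols, which co-purify with storage tissue RNA without necessarily lowering library yield. Structured RNA is a less likely contributor.

Trigger a pore scan first. If few pores return, wash the flow cell, re-prime with RNA-compatible reagents and load a library made from repurified RNA. Expect partial recovery at best, because the wash kit's DNase digests neither RNA nor polysaccharides. If only a few hundred MinION pores remain, use a new cell. Existing reads can be pooled with the repeat if their tail distributions agree.

For later samples, extract with CTAB buffer containing 2% PVP and 2% fresh mercaptoethanol, followed by two chloroform extractions. For very starchy tissue, use a cold SDS and phenol method, since heat gels starch. Precipitate with 2 to 2.5 M lithium chloride, wash with 70% ethanol, and finish with a column cleanup. Poly(A) selection cleans further but biases against short tails. Keep the reverse transcription step, which reduces structure.

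Aim for an A260/A230 of at least 2.0, but reclean any viscous or cloudy sample, because starch barely absorbs. Test one recleaned sample before committing the rest. Longer pore survival confirms carryover as the cause.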